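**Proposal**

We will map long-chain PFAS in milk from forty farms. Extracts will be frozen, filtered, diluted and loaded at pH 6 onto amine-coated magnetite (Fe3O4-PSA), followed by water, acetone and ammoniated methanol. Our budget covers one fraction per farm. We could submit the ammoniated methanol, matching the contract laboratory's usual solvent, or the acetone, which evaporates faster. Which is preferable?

**Review**

Either option lets one fraction speak for the entire sample. Totals then fall short by whatever the procedure has placed elsewhere. Cell counts from lung washings can similarly understate severe inflammation, perhaps because congested regions keep their cells out of the fluid.

In this proposal, the last eluate can only report what the acetone has spared. Choosing it would bias the map downwards and could make contaminated farms look unaffected.

Submit the acetone. Basic elution is right for weak anion-exchange cartridges, but these particles give up long-chain PFAS after 30 seconds of sonication in 2 mL of plain acetone. The ammoniated methanol probably carries only the balance. Since that split is inferred, first measure all fractions from a spiked control, with labelled standards added after elution. Then dispatch the farms' acetone fractions in polypropylene vials without PTFE liners.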